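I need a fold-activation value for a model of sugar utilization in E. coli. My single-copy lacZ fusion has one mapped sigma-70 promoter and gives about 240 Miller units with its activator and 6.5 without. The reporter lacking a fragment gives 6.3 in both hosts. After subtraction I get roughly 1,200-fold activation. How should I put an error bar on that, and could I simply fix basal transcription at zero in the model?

Your basal rate is unresolved, so neither zero nor 1,200-fold is justified yet. The denominator assumes that background stays at 6.3 after inserting the fragment, but inserts can change read-through, junction activity or message stability. If the true background were 3, the same readings would imply about 70-fold activation. An error bar from replicates would miss that uncertainty entirely.

First, check both strands for other candidate promoters. Then make an otherwise identical fusion with T changed to A at −7, sparing the activator site. Disable any additional promoters facing lacZ too.

Assay intact, inactivated and empty reporters side by side in both hosts. Within each host, subtract the inactivated mean from the intact mean. With independent cultures, each difference has a variance equal to the sum of the two squared standard errors.

Divide activated by basal activity and use Fieller's method for the interval. A reproducible basal difference belongs in your model, ideally backed by a transcript that disappears on mutation. If its interval includes zero, report only a lower bound on activation.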